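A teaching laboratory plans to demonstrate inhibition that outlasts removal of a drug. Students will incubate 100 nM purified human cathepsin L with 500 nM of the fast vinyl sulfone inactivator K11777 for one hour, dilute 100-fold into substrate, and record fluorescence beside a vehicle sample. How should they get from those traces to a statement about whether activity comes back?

Fluorescence rises in proportion to working enzyme, and dilution lets dissociable inhibitor leave. Hence the recovered fraction equals the treated sample's final slope divided by that of an equally old vehicle sample.

This fraction can depend on incubation time: some unsaturated esters allow recovery at 1 hour but almost none at 12. K11777, however, inactivates cathepsin L rapidly and is here in fivefold excess. Recovery is already absent at 1 hour, leaving nothing for a longer wait to remove. Keep the one-hour incubation and read a flat trace as lasting inhibition.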